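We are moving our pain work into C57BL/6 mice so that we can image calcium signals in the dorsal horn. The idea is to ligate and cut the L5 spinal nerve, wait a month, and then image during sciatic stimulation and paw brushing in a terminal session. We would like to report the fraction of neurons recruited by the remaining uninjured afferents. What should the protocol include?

It should include a test of whether L5 is still disconnected. In adult Sprague Dawley rats, a tied and cut L5 nerve grows around its ligature and rejoins the sciatic nerve. It conducts by two weeks and reaches the paw in three to four. Whether your mice do the same, and on what schedule, is unproven, but the original operation alone is insufficient grounds for calling all input uninjured a month later. Start from the rat procedure and check it in your first animals.

1. At one month, expose the ligature under a dissecting microscope. Inspect its ventral face, especially just proximal to the knot, for tissue leading to the sciatic nerve. In rats, the young strand is translucent and easily overlooked.

2. Whatever you see, stimulate the sciatic nerve and record from the dorsal roots. Sample most of L5 in fine filaments, taking the rat size of 30–50 µm as your starting point. Accept disconnection only when L4 responds and L5 does not. Broad sampling matters because a partial connection can leave many filaments silent.

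3. Where L5 responds, free the stump with all its outgrowth and cut again at the first lesion. This abolishes evoked L5 responses in rats. Repeat the stimulus to confirm that it does so in your preparation.

4. If these mice reconnect, make that cut just before imaging in the main cohort. In rats it also stops almost all spontaneous L5 discharge, which could affect how readily dorsal horn cells respond, so describe it alongside your results.

5. For any mouse imaged without a second cut, run the root test at the end of the session. Paw tracing is no substitute, since rat L5 ganglia often remain unlabeled when the nerve is already conducting.

Calculate your recruited fraction only from mice in which L5 was either shown to be disconnected or freshly interrupted.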